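When does collecting more fail to help? I've been reading about marine microbes gathered on sterilizing filters. Many of the tiniest pass through, so the collected community is short of exactly those types. Studying the filter harder won't restore them, because they are in the water that was poured away.

Genome comparisons have a similar trap. Keeping only positions that were read successfully in nearly every individual sounds rigorous, but variable positions fail most often, and diversity comes out too low. In both cases, the chance of being kept is tied to the thing under study.

Now for my own job.

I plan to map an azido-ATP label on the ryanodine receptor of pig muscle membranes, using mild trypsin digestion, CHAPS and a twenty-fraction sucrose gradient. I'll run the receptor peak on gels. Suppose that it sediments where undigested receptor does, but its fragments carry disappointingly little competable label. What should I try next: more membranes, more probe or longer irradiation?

My peak is also a selection, and the entry requirement is staying attached after cleavage. The upper fractions are my poured-away water and my rejected positions. This receptor can shed a big, heavily labeled membrane-spanning piece without noticeably slowing, probably because detergent destabilizes it. The evidence is a single fragment, so I need to check. If it applies, all three options would just brighten the retained regions, and I might name a minor one as the main target.

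Fortunately, the missing material would still be in my tubes. I'll run all twenty fractions and the pellet, with and without competitor, for label and protein. The calcium pump binds ATP too, so competition won't tell me whose bands I'm seeing, and I'll have each one sequenced. I'll compare summed receptor label with the undigested value. Before changing the labeling, I'll also put a labeled digest of purified receptor straight onto a gel and see whether it has bands that the peak lacks.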